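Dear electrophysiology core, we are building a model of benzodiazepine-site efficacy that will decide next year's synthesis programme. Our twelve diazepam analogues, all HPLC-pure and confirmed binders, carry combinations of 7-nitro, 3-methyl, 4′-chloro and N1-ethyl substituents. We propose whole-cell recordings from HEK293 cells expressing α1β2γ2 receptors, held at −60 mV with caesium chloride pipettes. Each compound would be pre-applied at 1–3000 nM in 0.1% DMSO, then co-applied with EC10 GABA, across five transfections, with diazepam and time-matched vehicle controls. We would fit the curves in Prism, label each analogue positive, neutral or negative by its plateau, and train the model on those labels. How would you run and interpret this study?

Each training label needs to connect one structure to an effect at one site, so I would check both ends of that connection. Lipophilic compounds can stick to perfusion tubing, but modest losses mainly shift apparent potency and should spare a true plateau. Poor γ2 incorporation would make active compounds look neutral, although your diazepam control should expose that. Time-matched vehicle covers rundown and DMSO, and EC10 GABA should leave enough current to see inhibition in well-expressing cells.

The contents of the vials concern me more. A single methyl at C3 creates a stereocentre, and ordinary HPLC purity says nothing about enantiomeric composition. Unless those analogues were made or resolved as single enantiomers, each is two ligands. C3 configuration biases the ring conformation that the site recognises, so one may simply bind weakly, leaving the plateau largely intact. If both bind with different efficacies, however, the plateau is a blend that may describe neither. Confirmed binding cannot distinguish these cases, and either could teach the model to credit the wrong structure.

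The compounds could also act elsewhere on the receptor. Diazepam has lower-affinity transmembrane sites, and 4′-chlorodiazepam can inhibit GABA currents independently of the classical site. At your highest concentrations, an analogue could therefore earn a negative label without being a benzodiazepine-site inverse agonist, or look neutral because two effects cancel.

I would run your protocol with two additions. First, check the 3-methyl compounds by chiral HPLC, resolve any mixtures, and record and model the assigned enantiomers separately. Second, repeat each compound's top concentration with excess flumazenil, compared with flumazenil alone, and base labels on the flumazenil-sensitive component, leaving curves without a plateau unclassified. I am fairly confident that the recordings will be sound. I am less sure that any labels will change, but these errors would track particular substituents and could systematically misdirect your synthesis.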